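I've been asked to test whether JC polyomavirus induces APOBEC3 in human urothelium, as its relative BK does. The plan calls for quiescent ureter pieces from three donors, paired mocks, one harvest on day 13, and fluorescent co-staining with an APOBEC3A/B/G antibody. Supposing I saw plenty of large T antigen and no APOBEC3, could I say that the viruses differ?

I'd be declaring an unfamiliar case incapable after checking it once. Until enough time has passed, a long lag and a true failure give identical data. I remember that a TANGO2-family protein can need hours with oxidised heme before its binding peak appears, so a quick spectrum says it doesn't bind at all.

My day 13 section could be that quick spectrum. Even BK can give widespread T antigen and VP1 at day 14 with almost no APOBEC3, so I might announce a difference using a result that both viruses would produce. With BK, the signal accompanies late cell damage at around day 21, mostly in virus-negative neighbours of extruding cells. I can only suspect that JC follows this course, and it could be slower.

I'll fix at about day 21, with BK-infected pieces for comparison, and reserve JC pieces for later harvests while mocks remain healthy. I'll search several levels for inclusions and VP1-positive cells leaving the surface, then score the cells around them. Without such foci, I'll report the result as inconclusive. I'll argue for a difference only if late-stage JC foci lack APOBEC3 while BK foci stain in the same run.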